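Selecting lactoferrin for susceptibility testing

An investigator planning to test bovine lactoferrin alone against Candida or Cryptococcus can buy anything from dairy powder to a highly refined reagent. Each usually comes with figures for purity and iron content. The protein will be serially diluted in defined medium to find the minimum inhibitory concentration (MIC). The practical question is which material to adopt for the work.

Products with similar free iron-binding capacity can differ greatly in potency. Although iron loading eliminates measurable activity, a refined product can remain about eightfold weaker than dairy powder after identical depletion. The cause is unknown, and too few products have been compared to treat purity as a sign of weakness.

Begin by determining replicate MICs for the candidate and a second source, ideally of known activity, with the intended strain and medium. Measurable values that agree allow work to proceed.

A clear disagreement calls for untreated, depleted and loaded portions of both. Depletion takes 24 hours of dialysis against pH 3 citrate, followed by 24 against water. Loading takes 1 hour with ferric nitrilotriacetate (two irons per protein, pH 7.4), followed by 48 hours of dialysis against water. Redetermine protein to correct for dilution, obtain saturation from ICP-MS iron at two sites per molecule, and assay everything together.

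Iron is indicated when depletion brings the weaker product level. A gap remaining at similarly low saturation indicates some other product difference. In either case, adopt a lot on its measured MIC.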